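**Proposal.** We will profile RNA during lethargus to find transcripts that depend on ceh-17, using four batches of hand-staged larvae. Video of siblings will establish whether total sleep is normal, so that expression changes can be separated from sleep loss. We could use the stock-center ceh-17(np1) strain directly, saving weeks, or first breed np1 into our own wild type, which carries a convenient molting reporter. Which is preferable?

**Review.** The quicker route treats supplied material as having only its advertised property. Whatever else comes with it then gets assigned to the experiment. Biochemists meet this when a protein made in bacteria already bears phosphate, probably from the host, and their test enzyme receives the credit.

Here the supplied material is the worm stock, whose background makes sleep totals look ordinary. You would declare your transcripts independent of sleep disturbance, although some could reflect disturbed sleep regulation or unrelated variants.

Take the second route. The stock carries fln-2(ot611), and this or another passenger masks a quiescence deficit that outcrossing reveals. Genotype fln-2 in both strains and the crossing males, backcross repeatedly, and confirm np1 is kept and ot611 lost. Film the reporter control, original stock and new line together. Expect lower totals in the new line, and before calling either mutant's sleep normal, test whether sleep bouts lengthen after longer motion bouts, since this is impaired in both backgrounds.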